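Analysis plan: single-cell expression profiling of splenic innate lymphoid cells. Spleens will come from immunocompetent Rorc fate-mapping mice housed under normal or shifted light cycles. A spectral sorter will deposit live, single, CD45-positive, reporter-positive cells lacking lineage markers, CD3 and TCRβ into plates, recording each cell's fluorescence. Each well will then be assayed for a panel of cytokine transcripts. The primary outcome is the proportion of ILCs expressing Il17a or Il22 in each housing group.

The conventional analysis would count every deposited cell as an ILC, but roughly 40–80% of such a gate can be T cells. αβ T cells share the reporter, greatly outnumber ILCs and can downregulate CD3 and TCRβ together. Spectral unmixing cannot reveal a receptor that has left the surface, so their cytokine transcripts would be credited to ILCs.

We will therefore stain CD5, which remains high on these T cells, with a dedicated fluorophore. A fluorescence-minus-one control and each spleen's conventional T cells will define the boundary. Only CD5-negative cells will enter the primary outcome, in both numerator and denominator.

Because the expected contamination is based on limited data, we will record the CD5-positive fraction, f, for each animal. ILC abundance will be reported as apparent frequency × (1 − f), alongside the CD5 plots.

Both CD5 fractions will also be sorted for Trac and Trdc quantitative PCR, with αβ T cell, γδ T cell and non-T-cell controls. These transcripts will be treated as supporting evidence of identity, without implying receptor rearrangement.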